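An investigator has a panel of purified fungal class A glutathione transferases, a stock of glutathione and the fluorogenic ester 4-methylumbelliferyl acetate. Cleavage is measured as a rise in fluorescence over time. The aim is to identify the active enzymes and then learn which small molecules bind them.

Question 1. Screens normally treat wells lacking glutathione as negative controls. What does this miss?

Answer. Those wells can contain real, slow catalysis. Glutathione makes some isoforms faster and others undetectable.

Question 2. How should activity be decided?

Answer. Incubate 2 µM enzyme with 200 µM ester for an hour, both with 5 mM glutathione and without. Compare each initial slope with a matching enzyme-free blank. A clear excess in either condition suffices.

Question 3. Which reaction should report binding?

Answer. Use inhibition of the glutathione-free reaction, which remains available even for isoforms that glutathione suppresses.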